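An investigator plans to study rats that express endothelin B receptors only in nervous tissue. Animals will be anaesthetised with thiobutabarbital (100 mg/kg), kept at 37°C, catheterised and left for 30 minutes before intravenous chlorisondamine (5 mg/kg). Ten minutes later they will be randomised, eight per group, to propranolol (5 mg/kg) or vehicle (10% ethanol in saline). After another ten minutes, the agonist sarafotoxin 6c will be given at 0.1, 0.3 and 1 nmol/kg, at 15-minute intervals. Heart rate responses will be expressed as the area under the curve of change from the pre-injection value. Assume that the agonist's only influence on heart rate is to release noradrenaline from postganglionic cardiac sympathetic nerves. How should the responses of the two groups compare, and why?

Propranolol can lower resting heart rate, which might leave the groups at different baselines. However, chlorisondamine has already removed most of the sympathetic tone that propranolol would oppose, and it also blocks reflex responses to any pressure change. The small ethanol dose is shared through the vehicle, and each response is measured from its own pre-injection value. Any remaining baseline difference is therefore too modest to obscure the comparison.

Vehicle-treated rats should show tachycardia, with a positive area under the curve, because the agonist releases noradrenaline downstream of the ganglionic block. Propranolol blocks the cardiac β1 receptors on which that noradrenaline acts, so responses in that group should be largely or completely abolished.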